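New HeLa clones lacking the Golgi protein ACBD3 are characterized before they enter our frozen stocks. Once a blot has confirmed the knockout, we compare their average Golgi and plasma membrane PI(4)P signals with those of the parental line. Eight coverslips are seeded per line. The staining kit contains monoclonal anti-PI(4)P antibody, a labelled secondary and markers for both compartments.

1. Check the detection reagent, because it decides the layout. Dividing samples between detergents is wasteful with recombinant SNAP-P4C, which shows all three PI(4)P pools in one cold saponin stain. This kit uses an antibody, so follow the standard compartment-specific protocols.
2. Assign four coverslips per line to the Golgi. Fix in paraformaldehyde, quench and permeabilize briefly with digitonin, since the antibody largely misses this pool after saponin.
3. Assign the other four to the plasma membrane. Fix in paraformaldehyde with glutaraldehyde, quench and use saponin on ice, since the digitonin procedure shows little surface signal.
4. Block, apply both antibodies in turn with washes, and post-fix. Handle clone and parent side by side so that processing differences do not mimic a phenotype.
5. Omit the primary from one coverslip in each group to reveal nonspecific secondary binding.
6. Express each clone's background-subtracted mean as a percentage of the parental value from the same protocol. Record the two compartments separately, because they come from different cells stained under different conditions.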